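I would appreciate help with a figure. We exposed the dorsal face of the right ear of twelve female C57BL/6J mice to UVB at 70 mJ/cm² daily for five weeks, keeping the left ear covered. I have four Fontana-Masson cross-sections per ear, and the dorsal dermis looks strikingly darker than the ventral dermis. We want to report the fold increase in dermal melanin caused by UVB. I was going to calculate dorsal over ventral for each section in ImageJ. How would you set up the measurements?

A dorsal-over-ventral figure would probably inflate the increase, and could suggest extra dermal pigment where the total has hardly changed. With repeated UVB on one face, melanin in the shaded dermis can drop below unirradiated levels. For illustration, two faces that start at 10 units and end at 15 and 5 give a threefold ratio, although the exposed face gained only half and the ear gained nothing.

1. Obtain sham-irradiated females matched for strain, age and handling. This matters more than anything else. Your covered left ears are only secondary controls, since systemic influences can alter their pigment.

2. Stain sham and treated sections together, recutting your blocks if necessary, and apply one threshold.

3. Draw four regions per section: dorsal epidermis, dorsal dermis, ventral dermis and ventral epidermis.

4. Record area fraction and melanin-positive area per millimeter of ear length. Calculate with the latter, which adds across faces and is not diluted when skin thickens.

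5. Average the sections for each mouse. Call the treated dorsal and ventral dermal means E and S, and the sham dorsal and ventral means E0 and S0.

6. Examine S/S0 first. If it is below 1, your planned ratio is too large by the factor S0/S, even after adjustment for baseline differences between faces.

7. Plot E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, for example by bootstrapping mice. Claim a net dermal increase only if the total rises. Opposing changes with a stable total indicate a changed distribution, without proving conservation or pigment migration.

8. Repeat for the epidermis, where the exposed face and total may rise with no shaded-face loss.

The dermal pattern is known from just one laboratory, and your dose may behave differently, so let step 6 decide. If you cannot get shams, label the figure as dorsal-ventral asymmetry.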